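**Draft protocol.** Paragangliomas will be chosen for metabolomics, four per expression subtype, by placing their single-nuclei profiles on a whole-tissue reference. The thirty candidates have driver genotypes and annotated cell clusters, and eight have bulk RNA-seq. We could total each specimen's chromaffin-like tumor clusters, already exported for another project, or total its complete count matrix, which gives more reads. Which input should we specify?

**Comments.** The complete matrix looks like the closer counterpart to whole tissue, but having the same ingredients does not ensure the same proportions. Whenever material is taken apart and added up again, sampling and unequal yields reweight it. A method that matches by similarity may then respond to the new weighting.

Here the reweighted ingredients are tumor, vessels, immune cells and supporting cells. This probably explains why an all-nuclei total sometimes settles beside references with similar normal content. Extra reads would not correct that, and a misfiled specimen would blur a metabolic comparison with only four per group.

Specify neoplastic nuclei alone as the primary input, despite the whole-tissue reference. The advantage has not appeared in every lab, so verify it before committing tissue.

1. Confirm the exported clusters by markers and inferred copy number, removing sustentacular and other normal cells.
2. Sum their raw counts per tumor, and make a complete total for comparison.
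3. Quantile-normalize each set to the reference's log-scale distribution, correct platform offsets while preserving genotype differences, and project.
4. Check which input better matches the eight bulk profiles.
5. Unless that check favors pooling, fill the groups using the neoplastic-only labels.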